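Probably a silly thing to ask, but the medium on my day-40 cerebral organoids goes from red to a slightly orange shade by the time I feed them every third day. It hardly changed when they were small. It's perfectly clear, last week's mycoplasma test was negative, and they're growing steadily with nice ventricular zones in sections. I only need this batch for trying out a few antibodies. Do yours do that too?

Yes, that's normal for day-40 organoids. There is much more tissue now, so they release more lactate and CO2, and the phenol red shifts toward orange as the pH drops slightly. With clear medium, a negative mycoplasma test, steady growth and good ventricular zones, I'd keep your current schedule.

If the medium starts turning properly yellow, or goes orange within a day, add more volume, split them between dishes or feed every second day.

They're also at a good age for testing antibodies, so you could fix some now:

- Fix in 4% PFA for about an hour at room temperature, or a few hours at 4°C for larger ones, since overfixation can mask epitopes.
- Sink them in 30% sucrose, embed several per block and cut 15 to 20 µm cryosections, so each slide has plenty of ventricular zones.
- Try two or three dilutions, with and without citrate retrieval, alongside a secondary-only control and a trusted marker such as SOX2.
- Judge staining in the healthy outer tissue, because the core often gives nonspecific signal.

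Progenitor and early neuronal markers should be easy to see at this stage. If your list includes later markers such as SATB2 or GFAP, keep a few organoids growing to around day 80 to 100 or beyond, so you don't reject a good antibody because its target isn't there yet.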